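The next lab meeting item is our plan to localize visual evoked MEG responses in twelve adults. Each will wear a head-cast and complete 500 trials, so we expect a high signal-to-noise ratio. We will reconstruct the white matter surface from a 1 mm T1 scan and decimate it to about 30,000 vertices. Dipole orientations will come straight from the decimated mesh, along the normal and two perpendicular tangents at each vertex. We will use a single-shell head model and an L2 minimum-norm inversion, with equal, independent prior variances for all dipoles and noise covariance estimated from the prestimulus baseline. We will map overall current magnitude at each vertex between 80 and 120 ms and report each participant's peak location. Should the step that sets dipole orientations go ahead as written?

My first worry is that decimation distorts surface normals, especially in tightly folded cortex such as the calcarine sulcus. If each source were fixed along its normal, that error would alter its predicted field and could move the peak, and a head-cast with 500 trials might make the error noticeable.

But here each vertex has three perpendicular dipoles, which together span every direction. A tilted normal merely rotates the axes used to describe the same current. So I need to ask whether any later step cares about those axes.

The forward model is linear, so its three lead fields simply rotate with them. The prior would care if it favored the normal, but equal, independent variances look the same in any orthonormal frame. The L2 penalty is the sum of squared components, which rotation preserves. The noise covariance comes from the sensors and never involves the mesh. The inversion therefore returns the same physical current vector whichever way the axes point.

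Could MEG's weak sensitivity to radial currents break this? That direction is set by the head and sensor geometry, so it is equally weak however I label it.

Then I come to the map. Reporting only the normal component, or adding the components' absolute values, would bring the dependence back. Overall magnitude is the vector's length, though, and that is unchanged at every time point from 80 to 120 ms. Each participant's peak is therefore unchanged too.

Vertex spacing and the minimum-norm bias toward superficial sources can still limit localization, but more accurate normals would improve neither.

I would let the orientation step go ahead as written. I expect the same magnitude maps and peaks, to numerical precision, as I would get using normals from the full-resolution surface at those vertices, and I am very sure of that because it follows from the algebra of the stated model.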